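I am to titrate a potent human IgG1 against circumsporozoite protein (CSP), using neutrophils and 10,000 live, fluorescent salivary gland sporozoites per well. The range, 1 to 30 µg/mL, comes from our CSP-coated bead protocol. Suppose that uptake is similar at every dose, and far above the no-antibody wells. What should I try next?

Indiscriminate feeding is the obvious worry, but that would raise the no-antibody wells too.

My doses, though, were chosen on a component taken out of its surroundings. Interactions often look weaker that way, because neighbours supply contacts or hold things in shape. Purified trimers of the synaptic protein gephyrin form no stable complex with their partner in plain buffer, yet do so with brain lipids.

Here the missing support is probably the parasite's dense CSP coat. If beads understate potency, all my doses may sit on the plateau, and going higher would only confuse uptake with direct killing.

Antibodies that need about 1 µg/mL on beads, and fade below 100 ng/mL, can drive robust sporozoite uptake at 5 ng/mL. The live midpoint is unknown, so I will try 125, 25, 5, 1, 0.2 and 0.04 ng/mL, with volume and parasite count fixed. If uptake stays uniformly high, I will go lower still.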